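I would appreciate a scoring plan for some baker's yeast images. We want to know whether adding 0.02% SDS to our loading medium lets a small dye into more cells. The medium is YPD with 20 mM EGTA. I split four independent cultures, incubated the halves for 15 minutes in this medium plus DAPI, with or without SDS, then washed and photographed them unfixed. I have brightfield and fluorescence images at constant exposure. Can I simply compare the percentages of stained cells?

Yes, count the DAPI-positive cells in each half and compare the halves within each culture. Dye counts fall short when yeast have free calcium available, because calcium-dependent repair appears to close most wounds before much dye gets through. Your loading medium contains 20 mM EGTA, which chelates calcium throughout the incubation. That route of repair is already suppressed, and uptake in this medium is exactly what you want to measure.

1. Hide the sample labels and outline cells in brightfield. Choosing cells from the fluorescence image would favor the bright ones. Decide beforehand how to handle attached buds, and aim for a few hundred cells per sample.
2. Measure each cell's DAPI intensity and subtract the nearby background.
3. Set one positive threshold above the dim main population in the samples without SDS, and apply it to every image.
4. Tally visibly lysed cells separately, so that outright destruction is not mistaken for useful loading.
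5. For every sample, calculate 100 × (unlysed DAPI-positive cells) / (all unlysed cells scored).
6. Subtract the value without SDS from the value with SDS for each culture. Show all four differences, with their mean and a 95% confidence interval. The cultures are your replicates, however many cells you count.
7. Show the control percentages too. They reveal how much dye enters in the loading medium alone, and a high value would be a reason to check culture health and handling.

A consistent increase means that SDS lets DAPI into more cells under your loading conditions. State the medium's composition beside the result. EGTA may make cells more sensitive to detergent, so the figure should not be presented as a wounding rate in plain YPD. Your existing images are sufficient for the question you asked.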